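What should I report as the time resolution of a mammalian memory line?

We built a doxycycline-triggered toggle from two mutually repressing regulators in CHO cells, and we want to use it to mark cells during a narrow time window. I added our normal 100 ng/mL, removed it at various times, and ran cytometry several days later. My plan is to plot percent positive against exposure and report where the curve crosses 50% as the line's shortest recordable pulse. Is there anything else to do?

Yes, you need that curve at several doxycycline concentrations. The crossing point belongs to the dose as well as the line. An amount that gives full expression over days may release repression too slowly or incompletely for a short pulse, leaving your estimate several times too long. The evidence for large gains is bacterial and the mechanism is inferred, so let your own cells show the size of any effect.

1. Lay out a plate with 100, 250, 500 and 1,000 ng/mL along one axis. Along the other, use 15, 30 and 60 minutes and an exposure that reliably works. Add intermediate times if that exposure is much longer. Monitor proliferation, and don't give up because the first increase does nothing.

2. Rinse twice and culture in drug-free medium through several divisions. Treat a line missing the feedback repressor in parallel, and require it to return to off. Doxycycline can linger, so a high dose might otherwise just be giving you a longer pulse. Persistent reporter can also mimic memory.

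3. Define positive cells against an untreated sample. A cutoff taken from continuously treated cells could exclude dimmer cells that have switched.

4. Read off the shortest exposure reaching 50% at every dose, provided that is the fraction your labeling needs. Widen the dose range until improvement ends or toxicity begins, then fill in around the crossing. Short pulses may plateau below your target.

5. Confirm that the mark survives for the length of your real experiment, with its actual feeding and passaging schedule.

State the exposure, dose, percent positive and days since removal in one sentence, using a dose your labeling experiment can tolerate. If you can't run more plates, give the result as specific to 100 ng/mL and say that more doxycycline may record much shorter pulses.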